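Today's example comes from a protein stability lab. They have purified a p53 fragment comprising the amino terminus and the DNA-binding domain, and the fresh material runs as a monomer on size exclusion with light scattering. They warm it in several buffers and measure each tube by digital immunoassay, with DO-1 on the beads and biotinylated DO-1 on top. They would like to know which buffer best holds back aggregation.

Now, when would we distrust one antibody on both sides of a sandwich? We would distrust it when the normal protein already carries several copies of the epitope. Full-length p53 in plasma is such a case. Its dimers and tetramers probably make healthy samples read high, and there you would try a detector for unfolded protein and judge it on patients and controls.

But look at what is in these tubes. The fragment stops before the tetramerisation domain, and light scattering tells us that it starts as a monomer. Each molecule has one DO-1 site. Once the bead has taken that site, the detector has nowhere to bind. To get a signal above background, chains have to stick together, and that is exactly the event this lab wants to measure.

So they should carry on with DO-1 on both sides. They include a blank and an unheated sample for each buffer, match the protein concentrations, and dilute into the working range. The buffer with the smallest rise on warming is their leading candidate.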